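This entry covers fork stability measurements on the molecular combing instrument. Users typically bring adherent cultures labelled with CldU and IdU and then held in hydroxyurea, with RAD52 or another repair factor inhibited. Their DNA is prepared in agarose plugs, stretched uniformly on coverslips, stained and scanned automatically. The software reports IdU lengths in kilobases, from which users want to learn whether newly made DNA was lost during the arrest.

1. Permeabilise cells with 0.5% Triton X-100 before embedding, so that enzyme can enter.
2. Wash, then digest with 20 U/mL S1 nuclease in its acidic zinc buffer for 30 minutes at 37°C. Otherwise, one surviving labelled strand can conceal degradation, however evenly it is stretched.
3. Include mock digests and unstalled cells to check that handling preserves long molecules.
4. Compare against digested vehicle samples, because S1 may shorten those too. S1-dependent shortening prevented by 50 µM mirin supports degradation.
5. Confirm nascent strand exposure by native IdU staining, because gaps are also cleaved.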